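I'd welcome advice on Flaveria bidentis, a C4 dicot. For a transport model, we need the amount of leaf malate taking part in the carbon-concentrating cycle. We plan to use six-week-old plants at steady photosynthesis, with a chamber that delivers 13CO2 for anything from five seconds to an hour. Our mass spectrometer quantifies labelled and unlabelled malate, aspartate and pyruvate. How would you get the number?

You want one functional portion of a substance, but your detector responds to every portion that takes up tracer. Whenever a signal is broader than its target, converting all of it gives too much. Cell biologists face this with fluorescent DNase I, a stain for free actin subunits that sticks to filament tips and mitochondria as well.

In leaves, cycle malate labels within seconds, while other malate probably follows over minutes. Waiting for labelling to level off could count both and hand your model too large a pool. Even in maize the evidence is mixed, so for Flaveria this is something to test.

Use the 30–60 min plateau only as an upper bound. For the estimate itself, quench replicates at 0, 5, 10, 15 and 20 s. Fit y = a + bx to the individual samples, where y is percent unlabelled malate and x is percent unlabelled aspartate, which shares its precursor. Then 100 − a is the active percentage, to be applied to total malate.

The method comes from grasses and assumes that aspartate is nearly all active and labels about as fast as cycle malate. Verify that its unlabelled share falls in one phase to below roughly 10–20% within two minutes, and report the regression and plateau estimates side by side.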